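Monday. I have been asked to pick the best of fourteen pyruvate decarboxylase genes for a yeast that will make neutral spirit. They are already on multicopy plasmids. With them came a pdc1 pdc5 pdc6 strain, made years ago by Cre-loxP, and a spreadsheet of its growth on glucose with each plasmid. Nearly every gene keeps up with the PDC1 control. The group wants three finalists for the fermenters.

A growth rate reports on an enzyme only while that enzyme is what limits growth. If this strain has some other handicap, mediocre genes will keep up with PDC1 simply because PDC1 cannot pull ahead. Repeated Cre recombination can rearrange chromosomes, and the spreadsheet has no wild type to reveal a slowdown.

So I will first grow the undeleted parent, the empty-vector host and the PDC1 rescue in the same glucose medium. I will fit µ from the straight part of ln(OD) against time and calculate µ(rescue)/µ(parent). Multicopy plasmids cost something, but a ratio around one third, with these tied rates, would make me abandon the strain.

Since Cas9 is routine here, I will start a replacement today in our production yeast. I will remove PDC5, PDC6 and, because aroma matters, ARO10, leaving THI3 intact. PDC1 goes last, with the cells kept on ethanol and glycerol, and then I will cure the guide plasmids.

Once the new host passes those controls, all fourteen get retested. Ethanol yield and fusel alcohols will help settle the finalists.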